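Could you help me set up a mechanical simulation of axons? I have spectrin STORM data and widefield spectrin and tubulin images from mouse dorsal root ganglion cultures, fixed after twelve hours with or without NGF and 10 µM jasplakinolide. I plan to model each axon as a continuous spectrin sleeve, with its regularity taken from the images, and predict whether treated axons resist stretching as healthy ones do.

Give the model separate coverage and order inputs. This dose leaves most regions periodic but some without spectrin, so a continuous sleeve would hide possible weak points. Withdrawal alone reduces order while sparing coverage.

Trace distal axons by tubulin, since healthy proximal ones appear poorly periodic. Calculate coverage as spectrin-positive length over traced length, and record gap lengths. Within covered stretches, calculate order as autocorrelation near 190 nm minus that near 95 nm. Model the gaps explicitly. Evidence for the gaps and proximal weakness is limited, so check your drug-only and healthy controls.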